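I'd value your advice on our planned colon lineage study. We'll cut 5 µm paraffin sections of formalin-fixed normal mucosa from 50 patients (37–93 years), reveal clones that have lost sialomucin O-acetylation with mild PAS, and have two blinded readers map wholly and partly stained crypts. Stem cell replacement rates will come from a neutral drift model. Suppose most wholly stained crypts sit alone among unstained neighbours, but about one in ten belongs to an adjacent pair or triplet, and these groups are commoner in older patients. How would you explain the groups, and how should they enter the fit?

Consider a stem cell in a heterozygous patient that has just lost its active O-acetylation allele. It sits in the same niche, receives the same signals and competes with the same neighbours, while its goblet cell descendants secrete slightly different mucus. Could that bias its survival? The change would have to alter its odds of replacing a neighbour, and a modification of secreted mucin offers little means of doing so. Nor is scoring likely to be distorted much, since fixation stops the competition and the mucin difference survives routine processing.

Usually the lineage is displaced, but sometimes it takes over the crypt. It then has no ordinary route into the next crypt, because its daughters move upwards and are shed within days. If its own crypt divides years later, however, both daughter crypts inherit the label.

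Could the neighbours instead be independent mutations? With about six neighbours per crypt, chance would require nearly 2% of crypts to be stained to put one in ten into a group. At a rough expected frequency of one per thousand or less, coincidence contributes little.

The groups are therefore best explained by crypt fission, accumulating with age. In your informative heterozygotes, count each pair or triplet as one fixed clone, since counting its members separately would inflate conversion events by roughly 5–7%. Fit neutral drift to the partly stained crypt frequency and the rise in fixed clones with age, and use patch size against age to estimate fission separately.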